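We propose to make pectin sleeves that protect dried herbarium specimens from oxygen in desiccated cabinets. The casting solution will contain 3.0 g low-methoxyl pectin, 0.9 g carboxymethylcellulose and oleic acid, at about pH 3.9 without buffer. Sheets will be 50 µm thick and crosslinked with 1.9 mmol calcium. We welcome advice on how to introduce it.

The proposal specifies an ion, but what gets weighed out is a compound. Its other half can move the pH of an unbuffered solution, and with it the charge on the groups that the ion must grip.

The customary calcium chloride would pull this blend to about pH 3.5, leaving half of pectin's carboxyl groups uncharged. The sleeves might then admit more oxygen than they need to.

I recommend 354 mg anhydrous calcium propionate, dissolved in 25 mL water and stirred in gradually at 75 °C. This weakly basic salt brings the pH to about 4.8 and can lower oxygen permeance at the same calcium dose, probably because more groups can be bridged. Since findings elsewhere are inconsistent, the authors should confirm the pH and compare replicate sheets with controls containing 211 mg anhydrous chloride, at cabinet humidity and corrected for thickness.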